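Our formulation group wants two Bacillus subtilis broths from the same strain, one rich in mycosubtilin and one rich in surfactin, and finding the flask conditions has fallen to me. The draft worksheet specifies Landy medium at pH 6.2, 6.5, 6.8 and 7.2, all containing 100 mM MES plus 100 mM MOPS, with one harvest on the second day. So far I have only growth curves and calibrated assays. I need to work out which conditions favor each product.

The shared blend looks fair, but it exposes every culture to 100 mM MES, which can reduce both products severalfold. I might spend a week ranking uniformly poor cultures. I have no direct evidence about blends or our strain, so MES would have to match MOPS alone at the same starting pH before I included it.

I am rewriting the recipe with only MOPS, at 20.9 g/L free acid, adjusting the finished medium at growth temperature before sterile filtration. Some additional drift is worth accepting, although I must watch the weakly buffered 6.2 flasks. An unbuffered set will help reveal whether buffering itself costs product.

The single harvest has to go too. Surfactin may barely appear until after day two, whereas mycosubtilin can crest and fade, so timing alone might give me two different broths. I will follow both, along with pH and biomass, at 12-hour intervals for three days, extending if titers keep climbing. After checking the pH traces, I will choose each broth's starting pH and harvest from titer, specific productivity and product ratio.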